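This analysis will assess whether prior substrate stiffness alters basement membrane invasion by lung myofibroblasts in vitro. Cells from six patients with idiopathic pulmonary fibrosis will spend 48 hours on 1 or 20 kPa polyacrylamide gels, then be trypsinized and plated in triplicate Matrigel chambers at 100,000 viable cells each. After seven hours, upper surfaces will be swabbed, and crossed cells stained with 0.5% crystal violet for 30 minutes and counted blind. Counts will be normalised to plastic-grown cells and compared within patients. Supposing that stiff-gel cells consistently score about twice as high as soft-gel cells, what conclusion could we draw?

Let's put the timescales side by side. Cells get 48 hours on the gels, minutes in trypsin and seven hours on Matrigel. Could they forget the gel before we measure them? Adhesions and tension reset within minutes to hours, but changes in contractile proteins and gene expression can last many hours to days. Fading would also tend to shrink a difference, so it wouldn't explain ours.

Next we ask whether growth could supply the extra cells. We load equal viable numbers, and with a doubling time of roughly 30 hours or more, seven hours adds under 20%. Even if soft-gel cells stopped dividing entirely, we would be far short of twofold.

Does the chamber saturate? Assuming a 24-well insert, we have about 0.3 cm² and roughly 30,000 pores for 100,000 cells. That is crowded, but equally so in both groups. If a few percent cross in seven hours, we have a few thousand cells and plenty of spare pores. Any ceiling would again compress the difference. The shared plastic reference cancels when we take each patient's stiff-to-soft ratio.

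We can conclude that 48 hours on 20 kPa rather than 1 kPa leaves these patients' myofibroblasts about twice as invasive through Matrigel in this assay, and that the effect survives detachment and replating. The count combines attachment, matrix penetration and migration, so it doesn't identify which of these changed, or establish how long the effect lasts beyond the assay.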